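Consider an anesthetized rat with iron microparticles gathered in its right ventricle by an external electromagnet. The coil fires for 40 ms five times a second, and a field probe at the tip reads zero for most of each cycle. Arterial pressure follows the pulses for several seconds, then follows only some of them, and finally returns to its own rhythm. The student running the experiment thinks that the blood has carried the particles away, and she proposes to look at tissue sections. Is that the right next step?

She should go ahead with the sections, because washout is the most likely explanation. She will need some hearts frozen just after collection and others frozen after pacing has faded. She should keep a magnet in place during freezing, leave the cryosections unwashed so that loose iron stays put, and compare how much remains in the right ventricle.

When would we blame the waveform instead? We would suspect it if some field persisted between pulses, or if the gaps were brief. Under those conditions a ventricle can hold plenty of particles and hardly respond, apparently because they never loosen enough to hit the wall again. Such a waveform paces poorly from the outset.

Her probe, however, shows that the field is absent for most of every cycle, and the heart followed at first. Her particles are already being released. A run of several seconds that then fades is what we expect in a rat, so she can leave her pulse settings alone. Finding less iron after pacing would support her reading.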